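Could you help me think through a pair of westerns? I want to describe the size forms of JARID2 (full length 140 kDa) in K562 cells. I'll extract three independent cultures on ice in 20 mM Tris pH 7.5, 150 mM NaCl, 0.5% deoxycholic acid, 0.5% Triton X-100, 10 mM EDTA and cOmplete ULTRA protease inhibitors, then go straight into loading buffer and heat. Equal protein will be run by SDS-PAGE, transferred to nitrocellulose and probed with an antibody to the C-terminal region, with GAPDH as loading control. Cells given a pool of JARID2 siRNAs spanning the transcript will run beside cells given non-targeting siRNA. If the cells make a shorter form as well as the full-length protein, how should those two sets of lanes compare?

I'll begin with where a shorter form could come from. It might arise through alternative splicing, a different start site or cleavage of the full-length protein. In each case it derives from JARID2 RNA, and a pool spanning the transcript should hit it. The antibody will see it provided it retains the C-terminal epitope.

Could I be creating a fragment during extraction? Such a fragment would also fade with siRNA, so knockdown cannot exclude that. However, a prominent band would require substantial cleavage despite ice, broad protease inhibition, 10 mM EDTA and prompt heating. That seems unlikely, although I could check a faint or variable band by lysing cells directly in hot SDS buffer.

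I also wonder whether the two forms would disappear at the same rate. A stable cleavage product could outlast its parent, and a shorter transcript might contain fewer siRNA target sites. Either could change the degree of depletion, but neither is likely to abolish it after two or three days in dividing K562 cells.

I therefore expect the non-targeting lanes to show the 140 kDa band and a faster-migrating band, with both weaker in the JARID2 siRNA lanes and GAPDH unchanged. They need not fall by the same percentage. That would identify the lower band as a JARID2 product carrying the C-terminal region, without showing how it is made. A lower band that stays unchanged despite strong, sustained loss of the full-length protein is more likely a cross-reacting protein.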